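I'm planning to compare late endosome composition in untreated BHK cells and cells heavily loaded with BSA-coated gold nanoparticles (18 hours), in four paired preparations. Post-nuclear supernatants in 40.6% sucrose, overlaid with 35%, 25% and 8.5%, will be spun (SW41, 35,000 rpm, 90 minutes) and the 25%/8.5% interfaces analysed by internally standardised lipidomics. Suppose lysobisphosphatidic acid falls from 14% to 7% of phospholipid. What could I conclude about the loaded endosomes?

The lipidomics reports whichever membranes float to the 25%/8.5% interface. Late endosomes normally collect there because they are lighter than 25% sucrose, about 1.10 g/ml. Gold has a density of 19.3 g/ml, so filling only about 0.2 to 0.3% of an endosome's volume adds roughly 0.04 to 0.05 g/ml, enough to keep it from that interface. Heavy loading for 18 hours could easily exceed this, sending loaded endosomes to lower layers or the pellet.

The interface would then contain gold-poor endosomes and a larger share of contaminating light membranes with little lysobisphosphatidic acid. Halving the late endosomal share of its phospholipid would turn 14% into 7% without any endosome changing composition. Internal standards correct for extraction and detection, but cannot correct for missing organelles, and all four pairs would share the bias.

Nothing can therefore be concluded about the lipids of the loaded endosomes, which are probably largely absent from the analysed fraction. Gold, Rab7 or LAMP1, and absolute lysobisphosphatidic acid should be measured in the input and across the whole gradient, including the pellet. The gold-containing organelles can then be isolated where they actually sediment and compared with control endosomes once purity has been assessed.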